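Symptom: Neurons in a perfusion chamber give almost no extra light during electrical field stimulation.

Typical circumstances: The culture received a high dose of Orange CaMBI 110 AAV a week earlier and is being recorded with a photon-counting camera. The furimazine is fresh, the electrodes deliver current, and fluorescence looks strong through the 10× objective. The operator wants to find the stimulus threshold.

Concluding that these neurons have a high threshold could mistake sensor failure for physiology. Overexpressed CaMBI forms puncta, leaving cells fluorescent but barely luminescent and unresponsive. Look for puncta at high magnification. If they are present, further incubation is unlikely to help. Transduce a new culture and record on day 4, or try less virus, since aggregation can be extensive by day 5. That timing is only loosely established, so inspect daily from day 3. Reject punctate cells before viewing their traces, and state what fraction you rejected.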